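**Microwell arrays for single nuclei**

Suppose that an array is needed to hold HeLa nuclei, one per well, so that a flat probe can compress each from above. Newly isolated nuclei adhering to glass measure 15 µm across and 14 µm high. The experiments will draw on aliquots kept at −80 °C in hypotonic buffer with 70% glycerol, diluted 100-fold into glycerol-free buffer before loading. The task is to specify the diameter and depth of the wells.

Size the wells for thawed nuclei. Although dilution restores the buffer, nuclei stored this way can remain about a quarter narrower and a third lower. In wells drawn to fresh dimensions, they may sit loosely or below the probe's reach.

For a first draft, multiply fresh width by 0.74 and fresh height by 0.67, giving about 11.1 and 9.4 µm here. Add clearance afterwards.

These factors rest on limited evidence, so replace them before fabrication. Split one preparation and measure at least 20 fresh and 20 thawed nuclei in the final buffer, on the intended surface. Take width as the mean of the long and short optical axes. Because adhesion flattens nuclei, obtain height separately from a calibrated image stack. Repeat at your working delay after thawing to check for recovery. Design around the whole thawed distribution, which may require several well sizes.

When compressing, use each nucleus's own dimensions and compare stiffness only at matched storage history, indentation and frequency. The factors do not extend to fixed nuclei, nuclei frozen inside cells or other storage media.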